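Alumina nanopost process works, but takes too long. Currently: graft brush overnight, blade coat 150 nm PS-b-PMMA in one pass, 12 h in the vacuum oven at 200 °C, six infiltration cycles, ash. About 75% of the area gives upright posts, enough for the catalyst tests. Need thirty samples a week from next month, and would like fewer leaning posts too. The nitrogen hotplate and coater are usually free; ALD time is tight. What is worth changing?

Change the anneal first, from 12 hours in the oven to minutes on the nitrogen hotplate. PS and PMMA have nearly equal surface energies at around 220 to 230 °C, so the hotter anneal may also give more upright posts. I'd work in this order.

1. Try 220, 230 and 240 °C for 5 and 15 minutes each, alongside an oven control. Purge well before heating and cool under nitrogen, since oxygen damages the film. Take the mildest condition that works.

2. Graft the brush on the hotplate too. For a typical hydroxyl-terminated random copolymer, about 10 minutes at 240 to 250 °C is usually enough, followed by a toluene rinse. Check thickness and water contact angle against your overnight brush.

3. Fill each ALD run. Coat large pieces and cleave them afterward, so that thirty samples take one or two runs. Compare inlet and outlet pieces on the first full load, since more polymer consumes more precursor.

4. Try two 75 nm blade coats. On a neutral brush this can stand PMMA cylinders upright throughout, probably because each thin layer orders vertically before the two join. Adjust concentration and speed until the thicknesses roughly add, showing that the first coat survives. Include these in the anneal screen, adding 250 °C for 20 minutes. The gain isn't guaranteed, so compare cross sections with single coats.

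5. If posts still lean, compare cleaved sections before and after ashing. Tilt beforehand points to the coating, anneal or brush neutrality. Leaning that appears afterward is mechanical, so try a gentler ash and avoid wetting and drying the posts. A film of 100 to 120 nm should also help, if the catalyst tests can tolerate shorter posts.

Keep the six infiltration cycles. Fewer cycles would leave less alumina and weaker posts, and batching saves far more instrument time.

You can screen the anneals without ALD by removing the PMMA from spare pieces with UV and acetic acid, then imaging by SEM. Take the best two through the full process and run one catalyst comparison before switching. If neither matches your 75%, keep the fast brush step and anneal the whole week's batch in one overnight oven load.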